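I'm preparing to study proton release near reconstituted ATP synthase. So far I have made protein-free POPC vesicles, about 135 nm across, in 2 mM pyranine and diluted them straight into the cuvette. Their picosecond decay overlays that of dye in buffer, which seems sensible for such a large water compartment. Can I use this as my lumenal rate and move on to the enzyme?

Not yet, because most of your signal comes from dye outside the vesicles. Run them through a desalting column and measure promptly. Fit the early decay, including the instrument response, with a floating rate initially set to 5 ns⁻¹. Expect roughly half the bulk rate, probably through dye interacting with lipid. That estimate is lightly tested, so use your own filtered result as the baseline. If it stays near 9 ns⁻¹, check for leakage or carryover. For surface proton transfer, switch to lipid-tethered pyranine, since trapped dye can miss enzyme activation entirely.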